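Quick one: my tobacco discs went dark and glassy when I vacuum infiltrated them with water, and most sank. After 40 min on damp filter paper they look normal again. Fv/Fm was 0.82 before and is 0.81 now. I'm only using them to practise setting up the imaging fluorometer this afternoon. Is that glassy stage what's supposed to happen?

Yes, that's exactly what should happen. Water fills the air spaces, so the discs scatter less light, look dark and glassy, and lose their buoyancy. They return to normal as that water evaporates, and 0.82 versus 0.81 is within ordinary measurement variation.

Keep them on damp paper in a covered dish, dark-adapt for 20 to 30 minutes before measuring Fv/Fm, and take the lid off for imaging to avoid reflections and condensation. They're fine for this afternoon.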